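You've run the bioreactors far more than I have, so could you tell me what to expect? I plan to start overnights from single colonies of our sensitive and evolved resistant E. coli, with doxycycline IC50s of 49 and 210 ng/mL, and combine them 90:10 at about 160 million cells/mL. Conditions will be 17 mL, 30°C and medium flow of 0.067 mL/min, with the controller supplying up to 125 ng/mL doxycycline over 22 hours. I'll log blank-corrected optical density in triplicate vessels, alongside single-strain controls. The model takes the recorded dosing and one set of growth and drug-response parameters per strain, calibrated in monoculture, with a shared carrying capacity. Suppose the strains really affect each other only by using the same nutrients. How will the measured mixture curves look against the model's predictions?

My first expectation is that the curves will match. If the strains interact only through nutrients, a shared carrying capacity represents that, and you're supplying the actual dosing and parameters measured for each strain.

What could undo it is susceptibility changing during the run, so that two fixed types no longer describe the culture. You start with about 2.7 billion cells, so some more resistant mutants will be present. But they'd have to become a sizeable fraction to show in optical density. Mutants of the sensitive strain might start at roughly one in a million, while an already resistant competitor starts at one in ten, so they have little chance of catching up.

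What about an improved version of the resistant strain? At 125 ng/mL, the parent is below its IC50 and still grows at well over half speed. Even a generous advantage of 0.005 per minute gives only about 700-fold enrichment in 22 hours, leaving such a mutant at around 0.1% or less, and crowding will slow that further. Quick physiological adjustment to doxycycline should largely be built into your monoculture calibration already.

So the first expectation holds. The measured mixture curves should track the predictions closely, within replicate scatter and calibration error, as the resistant strain gradually makes up more of the population.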